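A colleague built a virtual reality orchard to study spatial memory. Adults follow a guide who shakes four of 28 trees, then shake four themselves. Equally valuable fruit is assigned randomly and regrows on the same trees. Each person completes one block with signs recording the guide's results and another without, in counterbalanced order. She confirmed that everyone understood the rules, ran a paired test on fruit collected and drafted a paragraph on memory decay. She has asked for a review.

Using people as their own controls does not ensure that they keep the same strategy in both blocks. Without signs, a minority may switch to revisiting all the guide's trees, barren ones too, even though they can explain the rules. That lowers the block mean just as forgetting would, yet requires remembering every tree.

Return to the individual routes. Within each block, take the trials where the guide found at least one barren tree, and calculate how often each person chose exactly the guide's set. Treat half or more as habitual copying, and test other thresholds. Tabulate who copies in neither block, both blocks or only one, checking block order too.

Then show the paired difference for the full sample and for those who never meet the criterion. If little survives, the paragraph should say that the deficit is concentrated among copiers. The remainder is no pure measure of memory, because removing signs helped determine who was excluded.

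Copiers might still have forgotten which trees bore fruit. Ask their intentions, and test tree and fruit recall separately.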